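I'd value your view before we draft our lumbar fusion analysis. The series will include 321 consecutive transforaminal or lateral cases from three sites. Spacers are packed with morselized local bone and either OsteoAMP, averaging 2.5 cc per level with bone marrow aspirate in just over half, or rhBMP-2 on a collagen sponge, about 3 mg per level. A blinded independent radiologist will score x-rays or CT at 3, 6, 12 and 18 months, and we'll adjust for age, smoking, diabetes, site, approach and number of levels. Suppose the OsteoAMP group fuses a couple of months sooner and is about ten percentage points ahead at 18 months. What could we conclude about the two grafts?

Both grafts work by recruiting the patient's cells to make bone. OsteoAMP is allograft that retains native growth factors, while rhBMP-2 delivers a single potent signal from a sponge. In either case, the cells come largely from the prepared endplates and the local bone you pack alongside.

That makes me wonder about the marrow aspirate, since only the OsteoAMP group gets it. Could it be producing the lead? With just over half receiving it, it would have to raise their fusion rate by roughly 18 to 20 points to explain a ten-point gap overall. Ordinary aspirate contains few bone progenitors, and it is going into a space that already holds fresh autograft and bleeding marrow in both groups. It might contribute a little, but an effect that large is unlikely.

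So, if the difference survives your adjustments, you could conclude that OsteoAMP, as your surgeons use it, was associated with earlier and more frequent radiographic fusion than rhBMP-2 at about 3 mg per level. Consecutive cases and blinded scoring support that reading, although "associated" is the right word for an unrandomised series.

With similar group sizes and fusion rates around 80 to 95 percent, I'd expect a 95% confidence interval of roughly seven or eight points either side. Report that interval, describe the aspirate as part of the regimen, and show the proportion fused at each visit to convey the earlier fusion.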